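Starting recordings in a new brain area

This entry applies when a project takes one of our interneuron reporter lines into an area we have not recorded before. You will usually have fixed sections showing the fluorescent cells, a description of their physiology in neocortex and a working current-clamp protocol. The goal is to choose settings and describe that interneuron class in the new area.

The usual shortcut is to widen the neocortical ranges, but this assumes the label still marks the same cell type. G42, for example, labels fast-spiking cells in neocortex but adapting cells in piriform cortex (roughly 450 MΩ, 1 ms spikes, 70 Hz maximum). Those figures are provisional and juvenile, so recheck them in adults.

1. Compare density and layering with a broad Cre reporter or immunostaining. Sparse or displaced labeling warns of a different identity, though it does not prove one.
2. Calculate current steps as desired voltage change divided by resistance. High-resistance cells need 5–10 pA increments, because larger ones overshoot threshold.
3. Include labeled neocortical cells from the same slices, because normal firing there argues against damage.
4. Record local Cre-labeled cells, z-score the passive, spike and firing-pattern measures across all cells, and apply Ward's clustering. Reporter cells that cluster apart cannot represent the class.
5. Stain for the expected marker, because fluorescence does not guarantee it. For piriform parvalbumin cells in general, choose PV-Cre.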